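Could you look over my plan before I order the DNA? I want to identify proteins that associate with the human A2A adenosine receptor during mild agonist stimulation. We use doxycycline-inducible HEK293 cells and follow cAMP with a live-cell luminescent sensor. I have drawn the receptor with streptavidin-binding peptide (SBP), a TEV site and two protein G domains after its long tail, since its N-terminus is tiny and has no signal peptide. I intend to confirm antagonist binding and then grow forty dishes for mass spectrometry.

Move the cassette to the N-terminus before you order. On the A2A tail, expect this roughly 20 kDa addition to cost about twentyfold in agonist potency, so your mild stimulus might do very little. Antagonist affinity stays normal, which means your planned check would pass. Interference with Gs coupling is the likely explanation, although that is an inference. The short N-terminus accepts the cassette with normal signalling.

1. After the promoter, Kozak sequence and start codon, place two protein G domains, the TEV site, SBP and the complete receptor with its own stop codon. Cleavage will leave SBP attached. You can begin without adding a signal peptide.
2. Establish about three clones, plus untagged controls. Obtain Kd and Bmax from antagonist saturation binding, and adjust doxycycline until expression is similar. Surplus receptors can disguise weak coupling.
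3. Record full CGS21680 concentration-response curves, keeping the sensor within its working range. Divide the tagged EC50 by the untagged EC50. Proceed if the ratio is near one, allowing for clone variation, and the maxima are comparable. This is the deciding test, because a single high dose can activate even an impaired receptor. Support for this design is limited to human A2A in HEK293 cells, so confirm it at your chosen induction level.
4. Extract membranes in 0.1–0.5% dodecyl maltoside, using 4–8 mg of detergent per mg of protein. Clarify, dilute to 0.1–0.2%, bind to IgG, release with TEV, bind to streptavidin and elute with biotin. Carry untransfected cells through alongside to identify background.
5. Measure how much receptor is at the surface. Even a line that signals well yields immature receptor from the endoplasmic reticulum, so chaperones on your list may have nothing to do with stimulation.

Grow the forty dishes only once the curves agree.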